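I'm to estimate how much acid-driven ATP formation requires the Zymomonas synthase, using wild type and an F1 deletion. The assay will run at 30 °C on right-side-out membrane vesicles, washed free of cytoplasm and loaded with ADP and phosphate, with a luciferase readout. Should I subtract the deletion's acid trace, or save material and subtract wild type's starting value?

The first option makes a mutant stand for the loss of exactly one activity. Activities share machinery, so a second can disappear too and be counted with the first. Mutating an intramembrane protease's catalytic aspartates, for instance, can also stop it binding and protecting a partner.

Is there a second activity to lose here? In starved whole cells there would be. The F1 deletion can also make ATP poorly by fermentation, so its flat trace could inflate the synthase's share, and I'd need an FO deletion and glucose pulses for every strain.

But these vesicles have no cytoplasm. Neither preparation can ferment, so that difference can't enter the subtraction, and glucose would test nothing. I'll use the deletion, which also covers any effect of acid on the readout. I'll pulse both preparations identically, normalise to membrane protein and subtract.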